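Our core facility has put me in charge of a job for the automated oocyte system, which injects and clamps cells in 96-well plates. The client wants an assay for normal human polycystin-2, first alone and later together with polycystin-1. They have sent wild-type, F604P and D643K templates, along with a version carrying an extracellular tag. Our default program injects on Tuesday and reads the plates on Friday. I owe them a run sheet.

Wild-type polycystin-2 current appears late in oocytes. A 90 ng injection that is undetectable on days 3–5 can be measurable on day 7, and a robot won't change that. My plates must therefore run from Tuesday to Tuesday.

F604P is no shortcut for this client. Polycystin-1 fitted with an immunoglobulin kappa signal peptide increases wild-type current about twofold and lessens rectification, but it shrinks the mutant's inward current and increases its rectification.

1. I'll center the first plates on 90 ng, given as 50 nL at 1.8 µg/µL, with further wells for 30, 60 and 120 ng and for water. Any F604P comparison gets only 30 ng, since twice that can kill most cells by day 5.
2. I'll include wild type plus D643K at 1:1, and D643K alone. Suppression in the former and unchanged background in the latter are my best evidence against leak in old cells.
3. I'll culture generous extras in ND96 with antibiotic at 16–18 °C, a conventional but unvalidated choice. The timing comes from just one laboratory, which used continuous shaking, so I'll read days 5 and 7 and pick a healthy condition that clearly exceeds its water controls.
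4. I'll perfuse buffered 100 mM NaCl, omitting calcium because it reduces the current. The script will hold at −50 mV and measure at the end of 400 ms pulses from −100 to +100 mV, spaced 20 mV apart.
5. I'll overlay scaled curves, expecting slight outward rectification from PC2. Endogenous current decays during depolarization and diverges above about +25 mV.
6. I'll switch to 100 mM KCl, which should enlarge inward current and straighten the curve. Reversal potentials in 100 mM chloride salts should support K⁺ > Na⁺ > Ca²⁺ > NMDG⁺, with P_X/P_Na = exp[F(E_X − E_Na)/RT] for monovalent ions. Adding 10 µM T16A(inh)-A01 will partly block calcium-activated chloride current.
7. I'll stain the tag in unpermeabilized cells to confirm surface expression.

My report will note that such heavy overexpression cannot establish behavior in native cilia or endoplasmic reticulum.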